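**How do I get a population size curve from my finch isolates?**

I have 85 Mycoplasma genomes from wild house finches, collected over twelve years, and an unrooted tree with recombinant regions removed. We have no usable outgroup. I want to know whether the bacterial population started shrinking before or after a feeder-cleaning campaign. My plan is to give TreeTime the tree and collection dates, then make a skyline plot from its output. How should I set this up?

**Best answer**

Your skyline inherits its node dates, so settle the root first. TreeTime chooses it by root-to-tip regression, which ignores shared ancestry and can misplace it. Even under a strict clock, expect roughly 20-40% of trees rooted that way to fail model diagnostics, against about 5% or fewer when root and dates are estimated together.

Use BactDating, treedater or LSD with root search on. With branch lengths in substitutions, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` and build your skyline from that.

Those rates rest on simple simulations and don't measure date errors, so compare both roots and curves yourself.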